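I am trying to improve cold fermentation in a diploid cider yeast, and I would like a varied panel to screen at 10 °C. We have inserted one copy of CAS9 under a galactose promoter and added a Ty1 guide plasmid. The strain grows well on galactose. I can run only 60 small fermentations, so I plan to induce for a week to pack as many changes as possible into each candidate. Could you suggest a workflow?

I would shorten the week to three hours and then plate on glucose. Either schedule is likely to give you around three alterations per candidate, apart from aneuploidy. However, most cells should survive the pulse, while days of cutting may leave only one in a thousand.

The extra time buys so little because the survivors are mainly cells that have lost CAS9. Breaks at Ty1 encourage loss of heterozygosity and of whole chromosomes, and either can eliminate your single insertion. A surviving lineage probably collects a few changes, sheds the gene and then stays as it is.

If you do run the week, plate about a thousandfold more cells. Test the colonies for CAS9 by PCR and let the negatives into your fermentations, since they are usually altered elsewhere too. Note the change that removed CAS9 separately, as the induction selected for it.

Cure the guide plasmid before fermenting so that leaky expression cannot keep modifying your candidates. Finally, sequence a handful before filling all 60 vessels. My numbers have narrow support, and your strain's Ty1 content may differ.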